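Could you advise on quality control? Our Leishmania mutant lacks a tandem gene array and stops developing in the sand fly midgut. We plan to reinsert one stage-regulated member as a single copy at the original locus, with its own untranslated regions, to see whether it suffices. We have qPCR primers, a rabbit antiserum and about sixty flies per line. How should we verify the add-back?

Your conclusion will rest on whatever you accept as proof that the gene is working again. If that proof comes from partway along the process, or from other conditions, it can hold while the real requirement fails. People screening freezing protectants meet this when a little additive steadies a protein's light scattering, although almost none of the protein remains soluble.

Your reassuring readings would be a culture blot and gut qPCR. Trust those, and you might blame a failed rescue on missing partner genes. For reasons nobody has established, a construct like yours can give normal protein regulation in culture and transcript in flies, with no detectable protein in the flies at all.

Use the antiserum for immunofluorescence on dissected parasites. Run wild type, the deletion, your line and an add-back of the intact array, preserving its order and spacing. Sample when wild type expresses the protein, including before the lines diverge if it appears that early. Set background on gut-derived deletion cells, stage by morphology, and judge levels against the rescuing whole-array line. Only proper protein in the gut lets failed rescue mean insufficiency. Without it, report the matter as unresolved, remembering that if cells halt before the expressing stage, the halt could explain the absence as easily as the reverse.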